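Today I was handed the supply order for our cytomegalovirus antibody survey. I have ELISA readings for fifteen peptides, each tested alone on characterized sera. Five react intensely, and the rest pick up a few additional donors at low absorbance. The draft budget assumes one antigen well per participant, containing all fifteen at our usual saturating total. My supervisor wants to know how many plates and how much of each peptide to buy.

A serum typically gives less signal on mixed peptides than on its favorite alone. With fifteen sharing the surface, only about one neighbor in fifteen is identical, so antibodies probably hang on by one arm and wash away. That explanation is unproven, but calculating an antigen excess won't reassure me. I can't order until I know which coating works.

First, I'll rank the peptides by intensity and by how many sera recognize them, discounting those extra donors who barely clear the cutoff. I expect a small sensitivity loss with strong peptides, but possibly twenty points or more with moderate ones. My starting pool is therefore the five intense peptides, each at one fifth of the total. Ideally they will represent several proteins.

Next, I'll put candidate pools and individual peptides through the same run, with one conjugate and substrate and the same sera, including faint reactors and donors who recognize just one peptide. Small pools have worked well in some labs and badly in others, so I need my own evidence. I'll subtract every serum's no-peptide reading and derive a cutoff for each pool from negatives, since pooling can raise that too.

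Then I'll calculate retention, which is a serum's pooled signal divided by its highest individual signal. Anyone whose best signal is below the pool's cutoff divided by typical retention is at risk. If retention were one half, a donor would need twice that cutoff. Weak reactors get their own retention estimate.

Each of the other ten peptides gets in only if it wins more positives than it costs at matched specificity, because it dilutes my best five.

Finally, I'll use independent sera to compare the chosen pool with separate wells and the top single peptide. If the loss is unacceptable, I'll budget for separate wells. For now, I'm ordering only pilot supplies.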